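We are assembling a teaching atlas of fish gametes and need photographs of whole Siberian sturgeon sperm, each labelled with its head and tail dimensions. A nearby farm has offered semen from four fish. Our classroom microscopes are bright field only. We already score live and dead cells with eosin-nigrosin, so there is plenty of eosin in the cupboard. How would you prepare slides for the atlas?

Keep eosin-nigrosin for membrane integrity, but try Spermac for pictures that carry measurements. Plain eosin swells Russian sturgeon sperm heads, while a brief dip outlines cells poorly. Diff-Quik also inflates those heads, fixed or not, before tails become clear. If Siberian sturgeon respond similarly, either stain would have your students learning an artefact.

The Spermac sequence begins with a 5-minute bath in its fixative and a 15-minute air-dry at 37 °C. Next come A, B and C, lasting 1 minute each, with a rinse in tap water after all three individually. Let the slide dry and capture whole cells at 1000×.

This advice has a small evidence base in a different species. Before choosing any pictures, therefore, check that your stained heads match unstained ones or electron microscopy dimensions for Siberian sturgeon, and that tails can be followed to their ends. Then measure around 30 cells from each fish and select typical examples. State in the captions that the head includes the acrosome and the tail includes the midpiece, and label any cell with an acrosomal filament as reacted.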